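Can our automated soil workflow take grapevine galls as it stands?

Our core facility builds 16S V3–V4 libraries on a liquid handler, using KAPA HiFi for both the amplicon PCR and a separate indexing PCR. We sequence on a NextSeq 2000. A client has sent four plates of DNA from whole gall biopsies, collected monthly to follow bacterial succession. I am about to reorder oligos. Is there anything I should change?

Change the first-round reverse primer, or chloroplast will consume most of the flow cell. Align it to both grapevine organelle small-subunit genes and make its final 3′ base match bacteria but mismatch chloroplast. That can remove almost all chloroplast reads with no blocker.

Above all, specify a phosphorothioate linkage between the final two bases. KAPA HiFi proofreads, so expect it to excise an unprotected mismatch and bring chloroplast back. Alternatively, run the first PCR with non-proofreading Taq. Published experience is mixed, but the lone unexplained exception in galls is no reason to skip protection.

Screen database coverage, requiring perfect matches over the last five bases, and ask whether the client can accept losing Cyanobacteria and parts of some other phyla.

Before committing the plates, sequence a few biopsies through your full workflow with each primer version. Only if chloroplast nearly vanishes should you tentatively anticipate 30–90% bacterial reads, with mitochondria supplying most of the others. To set run capacity, multiply usable pairs by the lowest pilot bacterial fraction, then divide by 1.5 times the desired bacterial depth.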